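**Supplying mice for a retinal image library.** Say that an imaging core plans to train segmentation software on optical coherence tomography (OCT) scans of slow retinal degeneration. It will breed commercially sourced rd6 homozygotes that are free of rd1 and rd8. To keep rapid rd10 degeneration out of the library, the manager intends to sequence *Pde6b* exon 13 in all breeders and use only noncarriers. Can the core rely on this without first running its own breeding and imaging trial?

**Answer.** Yes. Sequencing reads the causal mutation directly, and two parents that lack it cannot pass it on. A trial would add nothing to that decision.

**Why the step is needed.** An rd6 colony can carry rd10 despite a negative rd1 result, because the rd1 assay targets exon 7. Carrier pairs produce about one-quarter homozygous pups, whose scans show detachment and no outer nuclear layer by six weeks. Those images would be wrongly labeled as slow degeneration. Screening by OCT at four and six weeks finds such pups but leaves carriers unidentified.

**Procedure.**

1. Amplify and Sanger sequence exon 13 from each breeder.
2. Read position c.1678 on the coding strand. C/C is a noncarrier, C/T is a carrier, and T/T is an rd10 homozygote.
3. For any mouse with a T, first try substituting a tested C/C breeder, or outcross and recover rd6 homozygotes without rd10.
4. Genotype every later import before pairing it.

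Once all breeders read C/C, maintain the colony as usual and start collecting images.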